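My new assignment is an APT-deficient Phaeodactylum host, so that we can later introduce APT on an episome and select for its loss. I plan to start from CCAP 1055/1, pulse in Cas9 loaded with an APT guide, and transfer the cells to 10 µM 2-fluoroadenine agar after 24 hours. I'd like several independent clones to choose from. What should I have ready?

The thing I mustn't forget is adenine, at 5 µg/ml in the half-salt L1 plates alongside the drug. It is tempting to reason that a host without APT has no use for it, especially as that much stunts the wild type. Yet cells only a day past editing give far more resistant colonies with it. On unsupplemented plates I'd lose almost the lot and probably blame my electroporation. I'll pour the supplemented agar first, then make the edit and bank clones with both alleles confirmed as disrupted.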